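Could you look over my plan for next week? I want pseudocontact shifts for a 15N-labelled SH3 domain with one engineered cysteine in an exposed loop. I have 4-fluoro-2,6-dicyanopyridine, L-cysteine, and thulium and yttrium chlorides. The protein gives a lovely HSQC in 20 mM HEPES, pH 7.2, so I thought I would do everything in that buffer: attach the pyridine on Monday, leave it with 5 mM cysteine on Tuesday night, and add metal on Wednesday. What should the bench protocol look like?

Tuesday needs to change. A few millimolar cysteine sounds ample from other cyanopyridine ligations, but this condensation is much slower and depends on salt. In your buffer, expect both nitriles to be essentially untouched by morning. Salt alone would probably get you only one addition. To convert both, use **300 mM NaCl together with 0.5 M cysteine**.

1. Reduce the domain and remove the reductant. Incubate 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C.
2. Remove spare reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
3. Set up final concentrations of 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Give it 30 minutes at 25 °C. The TCEP keeps cystine from precipitating.
4. Take an intact mass. Relative to untagged protein, you want +335 Da, made up of 127 for the pyridine and 104 for each cysteine. If you see +127 or +231, check your salt and cysteine concentrations before suspecting oxidation or waiting longer.
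5. Return to your HEPES buffer only when conversion is complete.
6. Measure the concentration at 280 nm, adding 6850 M⁻¹ cm⁻¹ to the domain's extinction coefficient. Omitting this overestimates the protein and leads you to add too much metal.
7. Titrate to about 0.6 thulium ions per tag, and prepare the yttrium reference likewise. Much more metal can broaden peaks and precipitate protein.

The full recipe works on a range of proteins, but the evidence for the salt effect is narrow and qualitative, so its size may differ for yours. If the domain dislikes the mixture, follow the mass over time in small aliquots at several salt and cysteine concentrations, and choose the mildest condition that reaches +335 Da.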